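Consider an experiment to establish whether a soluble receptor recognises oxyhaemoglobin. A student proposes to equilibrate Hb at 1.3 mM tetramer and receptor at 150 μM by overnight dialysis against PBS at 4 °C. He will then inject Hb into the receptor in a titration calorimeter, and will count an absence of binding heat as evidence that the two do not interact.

**1. Why might his conclusion be wrong?**

Proteins that normally bind can emerge from a night's reductant-free dialysis unable to do so, even when chilled. The established case is human Hb with one HpuA variant, and he should allow for the same with his receptor.

**2. What should he change, and for which protein?**

He should dialyse both against PBS containing 1 mM β-mercaptoethanol, a measure drawn from working experience without a formal comparison on record. It is unknown which protein loses activity, so protecting just one could miss it. He then titrates at 25 °C and deducts the signal from Hb injected into dialysate, which accounts for tetramer dissociation.

**3. What if the receptor needs its disulphide bonds?**

Reductant could break them, so he should eliminate the overnight wait instead. He gel-filters fresh samples of both proteins into plain PBS, immediately titrates 600–800 μM receptor into 20–40 μM Hb, and corrects the heats with a receptor-into-buffer blank.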